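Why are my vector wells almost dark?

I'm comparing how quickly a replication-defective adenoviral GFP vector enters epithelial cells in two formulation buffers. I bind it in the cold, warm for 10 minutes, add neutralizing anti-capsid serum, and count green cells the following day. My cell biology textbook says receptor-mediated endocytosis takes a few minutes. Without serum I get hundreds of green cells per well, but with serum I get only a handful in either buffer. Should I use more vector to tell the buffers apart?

Check the warming interval before raising the dose. Your readout is the time at which vector stops being vulnerable to this particular serum, and a textbook endocytosis time does not predict that. Even an uncoating time sets no ceiling. Astrovirus 1 is half uncoated in roughly 45 minutes, yet needs about one hour or two to half escape, depending on the antibody. Metapneumovirus, by contrast, can be mostly protected in around ten minutes. Neither tells you where your vector falls, although your dark wells suggest that you are stopping too soon.

1. Write down a single serum lot, dilution, incubation length and temperature, and stick to them. The timing you find holds only for that combination on these cells.
2. Include wells given serum straight after cold binding. They should have virtually no green cells. Appreciable signal means the serum is insufficient or the plate warmed early.
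3. In your reference buffer alone, add serum after 5, 10, 20, 30, 60, 120, 180 and 240 minutes. Handle a parallel set identically without serum.
4. At each time, divide green cells with serum by green cells without. Add later times if the ratio has not leveled off, or earlier ones if the first warmed sample tops 0.5.
5. Find the neighboring times t1 and t2 whose ratios f1 and f2 straddle 0.5. Your interval is t1 + (0.5 − f1) × (t2 − t1) / (f2 − f1).
6. Compare the buffers at that interval, each divided by its own no-serum count. With the reference near one half, slower entry has room to lower the ratio and faster entry has room to raise it.
7. Confirm any difference using an entry assay without antibody, comparing fold changes in half-time. The absolute times may disagree, and the gap between them does not measure an intermediate step.

Report the result as serum escape. True internalization time requires a chemical or biochemical treatment other than antibody to inactivate surface vector.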